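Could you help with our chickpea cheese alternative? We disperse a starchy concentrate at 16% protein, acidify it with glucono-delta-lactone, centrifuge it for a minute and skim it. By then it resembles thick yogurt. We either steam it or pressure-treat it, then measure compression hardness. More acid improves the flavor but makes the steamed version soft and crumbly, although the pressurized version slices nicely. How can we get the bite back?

Most people would add protein or cut the acid, assuming that the network has weakened. However, your yogurt-like mix may already be a weak gel, and a storage modulus of only 10–100 Pa can hold bubbles through a brief spin. Steaming merges those bubbles into cavities where cracks start, whereas pressure shrinks them. Find out whether that is happening before you reformulate.

1. Prepare each acid level and an unacidified control, and record their pH. Before setting, measure the loss modulus G″ and storage modulus G′. A ratio G″/G′ below one warns of air retention.
2. Set portions both ways and weigh any released liquid. Losing a mass fraction s raises protein content from c to at most c/(1 − s), which could explain some firmness after pressure.
3. Run a strain sweep on the finished gels using a roughened plate. Compare G′ at 1 rad/s in the linear range, where cavities generally matter less than they do in fracture.
4. Compress equal-sized cores twice. Record hardness, and divide the second force area by the first for cohesiveness.
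5. Slice and photograph every formulation. Electron micrographs show too small an area for this job.
6. Judge these results together, because this decides the remedy. Steady G′ with larger holes and lower hardness and cohesiveness points to defects. Lower G′ and hardness without holes would justify reformulating. A rise in both supports reinforcement.
7. If holes differ, degas the mix while it is fluid, remix gently after any centrifuging, and then fold in the acidulant. This fix is untested, so check that the holes recede and whether the bite returns.

I am extrapolating from pea, lentil and faba bean concentrates, where the link to voids is only visual. Coarse protein aggregation could also contribute, particularly if your cheese stays crumbly once the holes are gone.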